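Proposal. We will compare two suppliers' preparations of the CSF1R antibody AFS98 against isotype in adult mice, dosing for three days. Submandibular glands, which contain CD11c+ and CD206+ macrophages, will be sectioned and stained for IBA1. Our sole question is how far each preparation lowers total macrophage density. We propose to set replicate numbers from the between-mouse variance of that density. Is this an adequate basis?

Review. Combining distinct populations in one number gave me pause, since a large fall in the majority can conceal a minority that hardly responds. That may well happen here. Brief blockade markedly depletes CD11c+ cells, while the fate of CD206+ cells differs between labs and should be checked on your own regimen if you ever make a claim about them.

For this to mislead, however, the total must be standing in for a particular subset. Here the total is itself the quantity of interest, and any surviving cells are properly part of it, whatever their identity. Proceed with the ordinary power calculation, using the variance of total density, the smallest difference that matters to you, and the mouse as the unit of replication.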